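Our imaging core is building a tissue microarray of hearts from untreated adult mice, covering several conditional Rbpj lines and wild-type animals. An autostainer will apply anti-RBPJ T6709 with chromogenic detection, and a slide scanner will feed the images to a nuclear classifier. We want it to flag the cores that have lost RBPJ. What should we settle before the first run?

Load a total-RBPJ antibody instead, such as the Cell Signaling rabbit monoclonal D10A4, with matching anti-rabbit detection. T6709 staining mirrors Notch activity and is nearly undetectable in quiet adult myocardium, where RBPJ is nevertheless present. Your classifier could therefore flag wild-type cores as knockouts, and no threshold can recover a difference the stain never showed. This behavior has not been uniform across labs, so run each clone on a spare array section. Before automating, confirm by eye that wild-type nuclei stain and that known knockout cells do not.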